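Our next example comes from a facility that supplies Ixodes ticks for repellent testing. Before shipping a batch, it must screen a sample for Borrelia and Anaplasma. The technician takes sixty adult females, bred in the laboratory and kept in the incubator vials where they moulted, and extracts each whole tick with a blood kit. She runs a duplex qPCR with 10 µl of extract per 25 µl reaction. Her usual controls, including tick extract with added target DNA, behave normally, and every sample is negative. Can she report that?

A negative well arises either because no target went in or because something stopped it amplifying. The second possibility becomes a real concern with ticks pulled off animals, even flat ones. Their extracts can silence one or both targets completely while other extracts give normal Cq values. For that material, you would use about 2 µl and count spike failures for each target across dozens of extracts.

Now, where have these females been? They have sat in their vials since moulting and have not attached to a host as adults. Unfed laboratory-bred ticks can be expected to amplify normally at 10 µl, and her controls agree. Experience varies between laboratories, so keep an ordinary spiked control like hers to check your own chemistry.

She should therefore stay with 10 µl. Cutting to 2 µl would sample a fifth as much DNA per well and make light infections easier to miss, with nothing gained. She reports that neither organism was detected in the sixty ticks tested, and the batch proceeds as usual.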